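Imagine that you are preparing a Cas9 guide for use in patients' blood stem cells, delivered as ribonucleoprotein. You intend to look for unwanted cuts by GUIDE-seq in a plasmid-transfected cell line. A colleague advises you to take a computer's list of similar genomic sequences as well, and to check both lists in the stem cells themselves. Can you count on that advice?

Yes, you can count on it to reduce misses, though it cannot promise that none remain. It catches real edits: in CD34+ cells, predicted sites can carry indels even when every GUIDE-seq hit is at background. Check only the hits and you would wrongly call that guide clean. So take both lists in full, deep-sequence them in replicate in the cells you mean to treat, and compare each site with mock-treated cells from that donor. If nothing reproducibly exceeds the mock, report no detectable indels at those sites, with your nuclease and detection limit.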